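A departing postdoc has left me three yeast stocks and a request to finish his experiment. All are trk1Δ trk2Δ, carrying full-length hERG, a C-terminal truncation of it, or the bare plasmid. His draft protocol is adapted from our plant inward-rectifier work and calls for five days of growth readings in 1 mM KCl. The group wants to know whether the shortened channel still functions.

I doubt that even the intact channel can pass this test. An inward rectifier is suited to taking up potassium at yeast's very negative potential, whereas hERG is probably closed most of the time. Its useful range is nearer 5–10 mM KCl. At 1 mM I would get three flat lines and learn nothing about the tail.

What I need to find is where the bare-plasmid strain starts growing, so that I can work slightly below it. I will rinse off the 100 mM preculture medium and run that strain beside intact hERG at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM, at room temperature. From log-transformed, blanked OD, I will get growth rates and pick the biggest repeatable hERG advantage that leaves the bare plasmid almost stalled. My guess is 7.5 mM.

Only then will I judge the truncation, adding a known inactive allele and checking for equal growth at 100 mM. Other groups' success varies, so my titration has to confirm that rescue happens at all.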